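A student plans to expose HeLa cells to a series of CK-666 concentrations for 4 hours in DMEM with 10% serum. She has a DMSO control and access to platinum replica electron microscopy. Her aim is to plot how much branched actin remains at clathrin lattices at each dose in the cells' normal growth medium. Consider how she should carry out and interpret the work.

Question 1. Should she change the medium before adding the drug?

No. Serum becomes a problem when someone assumes that CK-666 has removed branched actin and then reads an unchanged structure as independent of Arp2/3. In cultured mammalian cells, networks can remain plentiful under the drug in 2–10% serum. A HeLa experiment needing strong inhibition would therefore use about 18 hours in 0.1% serum, then 200 µM drug for 4 hours in 0.1% serum, with a starved control and an actin check.

Her aim, however, is to measure what remains in normal growth medium. Surviving networks are her readout, and she never assumes that they are absent. Starving the cells would replace the very condition she wants to describe.

Question 2. How should she obtain the curve?

She should plate the cultures together and keep them all in the same complete medium. Each receives its assigned dose for 4 hours, with the final DMSO concentration matched throughout, including in the control. She then exposes the substrate-attached membranes, prepares replicas, and samples lattices in the same way from every group.

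For each dose, she divides the number of lattices touching branched actin by the total scored. Unbranched filaments do not count, because the inhibitor leaves them in place. She plots this fraction against concentration, using the vehicle sample as the zero-dose point.

Question 3. Suppose many lattices still touch branched actin at the highest dose. Has the experiment failed?

It has not. That reading would answer her question by showing that these networks persist at that dose and exposure time in growing HeLa cultures. She is making no claim about whether lattices can function without them. She should keep the 10% serum, run the series as designed, and report the curve with its cell line, medium and treatment time.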